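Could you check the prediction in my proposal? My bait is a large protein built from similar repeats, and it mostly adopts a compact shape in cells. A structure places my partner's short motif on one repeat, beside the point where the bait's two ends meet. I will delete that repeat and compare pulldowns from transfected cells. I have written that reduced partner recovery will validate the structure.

Revise the prediction to favour increased recovery. Your compact wild-type may hide several usable repeats, and a deletion beside the closing contact could expose them. Below saturation, recovery roughly follows the sum of each site's accessible fraction divided by its dissociation constant. You remove one term, but the others may grow enough to outweigh it, even when the structure is correct.

Validate the site using the isolated repeat, and test the other repeats as short fragments too. If the deletion gains binding, confirm that mutating the partner's motif abolishes that gain.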